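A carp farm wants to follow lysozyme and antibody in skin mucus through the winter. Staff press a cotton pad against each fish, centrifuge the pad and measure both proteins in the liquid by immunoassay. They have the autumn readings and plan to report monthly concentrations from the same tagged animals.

Choose a pad for each protein by testing it against mucus spun without one. Each reading equals the true concentration times the fraction released, and that fraction varies with protein and material. Salmon mucus, for instance, tends to lose complement C5 to wipes, IgM to gauze and both to cotton. Identical pads merely repeat any loss. Carp may differ, so split scraped mucus among candidate materials and an empty filter, then spin and assay. Dividing each concentration by its control cancels the true level, leaving recovery. Pick high, consistent recovery for each target.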